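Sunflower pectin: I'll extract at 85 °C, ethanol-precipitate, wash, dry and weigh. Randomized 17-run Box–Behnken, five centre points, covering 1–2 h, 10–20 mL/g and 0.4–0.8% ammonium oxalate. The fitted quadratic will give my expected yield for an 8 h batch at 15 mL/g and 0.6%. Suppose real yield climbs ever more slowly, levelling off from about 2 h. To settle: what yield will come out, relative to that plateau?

I need to compare the batch with the runs used to calibrate the model. The liquid ratio and oxalate are at their centre values, so their terms drop out, leaving only time. The design is centred on 1.5 h with a half-range of 0.5 h, which puts 8 h at a coded value of +13, when the data cover only −1 to +1.

Are 17 runs too few? Within that range they are adequate, and a quadratic should describe a gently flattening curve well. More runs would not help at 8 h, because the difficulty is the shape. A rise that slows gives a negative squared term, and a parabola with that term must turn downward, whereas the real yield stays level.

Could the downturn be negligible? At +13, the linear coefficient is multiplied by 13 and the squared coefficient by 169. To land near the plateau, the curvature would have to be only about a fourteenth of the slope, meaning an almost straight rise through 2 h. A curve already levelling off bends far more. With illustrative yields of 8, 9.5 and 10% at 1, 1.5 and 2 h, I get 9.5 + x − 0.5x², which predicts −62% at 8 h. The centre points and fit statistics could still look excellent.

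So the fitted yield will come out far below the plateau, quite possibly negative, while the real batch, on your assumption, will give about the plateau yield. I would use the 2 h value at 15 mL/g and 0.6% as the estimate, and run an actual 8 h extraction if that duration is needed.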